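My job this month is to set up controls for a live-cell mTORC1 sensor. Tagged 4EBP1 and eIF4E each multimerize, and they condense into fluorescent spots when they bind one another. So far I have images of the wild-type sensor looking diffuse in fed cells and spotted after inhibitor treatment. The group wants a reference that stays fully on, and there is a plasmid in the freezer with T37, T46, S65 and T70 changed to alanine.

Spots appear when 4EBP1 loses phosphates and binds eIF4E, letting the tags build a network. Any regulated site that affects binding can therefore affect my readout. That probably explains why the freezer mutant, 4A, still gains spots upon mTORC1 inhibition, which disqualifies it as a permanent positive or a counter-screen.

The extra sites are inferred and unmapped, so guessing at S83A is unreliable. I should convert all of 4EBP1's serines and threonines to alanine. Alanines across the RAIP motif, residues 13–16, also give constitutive spots, with thinner support.

I also want Y54A/L59A, which disrupts binding, to expose aggregation. A version keeping the four major sites but lacking the other serines and threonines should act like wild type, showing that heavy mutation alone does not force clustering.

Each construct gets about 12 hours of vehicle or 50 nM Torin1, and I will compare equally bright cells for the fraction exceeding ten spots. My reference must be just as high untreated as treated. Since other groups' findings are mixed, I will run 4A alongside to see how it behaves here.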